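A hasty reader of a GC-rich bacterial genome might declare a gene cluster absent because the assembly lacks it. Assemblers that begin with short reads can omit whole clusters despite deep coverage, possibly through library bias or collapsed repeats.

Probe-based RNA counting invites a similar mistake. Probes aimed at the same transcript can give vastly different signals, perhaps because they bind or join unequally, so a gene with poor probes looks weakly expressed. Both methods alter the representation of what they recover.

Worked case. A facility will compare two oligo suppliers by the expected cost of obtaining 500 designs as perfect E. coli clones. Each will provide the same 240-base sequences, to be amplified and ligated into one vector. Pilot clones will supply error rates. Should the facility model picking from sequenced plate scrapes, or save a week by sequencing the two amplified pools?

The shortcut measures a mixture before a process that may reshape it. Members that pass poorly through such a process end up rare, whatever their initial abundance. Designs correspond to clusters or transcripts, and cloning to assembly or probing. The shortcut would tend to understate both costs, and could select the wrong supplier if the two pools shift differently.

Use the scrapes. Even a balanced, equal-length pool can become severely uneven on cloning, for reasons not established. The few data suggest that amplicon models overstate recovery by roughly 10 to 45 percentage points, so no fixed correction will serve. For each supplier, scrape far more colonies than the intended pick, sequence with minimal amplification, and compare at equal read counts. Model from those frequencies, and cost depleted designs as resynthesis, since additional picks rarely find them.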